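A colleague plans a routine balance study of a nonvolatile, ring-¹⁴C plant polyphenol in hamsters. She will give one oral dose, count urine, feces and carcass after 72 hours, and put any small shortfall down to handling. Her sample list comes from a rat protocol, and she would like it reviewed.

The list needs expired air, or any exhaled label will be written off as handling loss. Rat results do not settle this for another species: mice can exhale several percent of a nonvolatile compound's ring label when rats exhale almost none. For these hamsters, the amount is unknown until measured. She should first run a few at her oral dose for all 72 hours, drawing chamber air through two isopropanol and then two 1 N NaOH traps on wet ice. The traps stay in the main study unless recovery is near complete and their counts are negligible against the absorbed dose.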